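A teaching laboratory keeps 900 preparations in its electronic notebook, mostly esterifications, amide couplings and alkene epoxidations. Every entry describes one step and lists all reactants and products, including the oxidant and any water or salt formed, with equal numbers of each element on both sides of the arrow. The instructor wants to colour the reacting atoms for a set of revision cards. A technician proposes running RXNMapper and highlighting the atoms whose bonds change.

The technician's proposal is sound. Atom mapping needs special care when a record shows only a substrate and its metabolite. An added oxygen then has no source, and RXNMapper may borrow one from elsewhere in the substrate, creating bond changes that never happened. For such records, maximum common substructure alignment is the better starting point.

In this notebook, however, every product atom has a source on the left. The oxygen of each epoxide is already present in the listed oxidant. The ranking of mappers on metabolite pairs does not extend to these balanced reactions, so the work proceeds in the ordinary way.

1. Export each entry with all its reactants and products, and confirm that the structures can be read by the software.
2. Standardise the drawings, using the same conventions for charges and aromatic rings on both sides.
3. Run RXNMapper on each complete reaction, and save the atom numbers and the confidence score.
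4. List the bonds on each side by the mapped numbers of their two atoms. Compare the lists to find bonds that were formed, broken or changed in order.
5. Colour the atoms at the ends of those bonds, together with any whose charge or hydrogen count changed. Treat symmetry-equivalent assignments as equally valid.
6. Review entries with low confidence or unexpectedly many changes, and check a random selection from each reaction class against the known chemistry.

The last step is routine for any automatic mapping. In an ordinary acid-catalysed esterification, for example, the bridging oxygen of the ester should come from the alcohol. In an epoxidation, both alkene carbons and the transferred oxygen should be coloured. Once any mistakes have been corrected, the instructor can print the cards directly from the mapped reactions.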